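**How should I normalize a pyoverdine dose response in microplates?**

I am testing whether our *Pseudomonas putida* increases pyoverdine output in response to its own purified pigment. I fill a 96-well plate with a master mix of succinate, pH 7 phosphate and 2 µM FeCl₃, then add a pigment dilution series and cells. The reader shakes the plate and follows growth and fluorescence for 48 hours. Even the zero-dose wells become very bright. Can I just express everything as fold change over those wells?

The FeCl₃ in your phosphate master mix is the likely reason those wells glow. It leaves cells iron-limited, so your reference is already induced. Pyoverdine improves their iron supply, and fold change can fall below one even if it also stimulates synthesis. Normalizing cannot separate those effects.

Leave iron out of the mix. Dispense pyoverdine at zero and 1 to 10 µM, and only then add freshly dissolved, filtered ferrous sulfate to 2 µM. For a final 200 µL, use 4 µL of a just-prepared 100 µM solution. This order allows binding before precipitation. Despite oxidation, that salt can hold synthesis down for two days without any chelator. Retain some ferric wells for comparison.

Iron quenches pyoverdine fluorescence, so quantify endpoint supernatants by absorbance at 400 nm. Correct to a 1 cm path, divide by 0.019 to get µM, and subtract each dose.

Support for the 2 µM figure is limited to one strain and medium. Check that your ferrous zero-dose wells grow but stay dim, and otherwise titrate to the lowest repressing iron level.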